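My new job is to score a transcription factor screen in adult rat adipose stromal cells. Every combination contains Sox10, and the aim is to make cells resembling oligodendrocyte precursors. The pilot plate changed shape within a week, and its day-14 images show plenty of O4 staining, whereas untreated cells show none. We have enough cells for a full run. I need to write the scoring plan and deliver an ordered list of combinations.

My first question is what Sox10 does alone. It induces O4 and proliferation in cells that stay flat and vacuolated, so ranking by O4 would reward incomplete combinations. Adding a branching requirement may not fully fix that. I need myelin-associated glycoprotein (MAG), which is absent from the starting cells and appears unusually early in this conversion. MBP, MOG, CNPase and O1 are already detectable before treatment.

Day 14 is also too soon, because the first converted cells emerge at three to four weeks. My plan is as follows.

1. I will include vector-only and Sox10-only wells in the screening medium and reject any ranking marker that either expresses widely.
2. I will maintain transgene expression in serum-free medium with EGF, bFGF and PDGF-AA, then fix parallel plates at about four and six weeks in 4% paraformaldehyde for ten minutes.
3. I will stain MAG and nuclei, permeabilizing if the antibody requires it. O4 in unpermeabilized sibling wells will be supporting evidence.
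4. I will set the threshold from vector-only wells and image whole wells, since early colonies are sparse. A converted cell must be MAG-positive, with a small soma and branched processes.
5. I will rank by 100 × converted cells / intact nuclei, compared with Sox10 alone. Colony counts and the Sox10-positive fraction go alongside, because selective growth also moves percentages.

For hits, I will test endogenous Olig2 with untranslated-region primers, connexins 29 and 47, ensheathment of multiple axons in coculture, and stability after two weeks with the transgenes off. Schwann cells also make MAG, so I will check myelin protein zero and periaxin.

The evidence comes from one laboratory, and compact myelin has not been shown consistently. Nobody has established how much O4 overcounts, but my sibling wells should give me a local estimate.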